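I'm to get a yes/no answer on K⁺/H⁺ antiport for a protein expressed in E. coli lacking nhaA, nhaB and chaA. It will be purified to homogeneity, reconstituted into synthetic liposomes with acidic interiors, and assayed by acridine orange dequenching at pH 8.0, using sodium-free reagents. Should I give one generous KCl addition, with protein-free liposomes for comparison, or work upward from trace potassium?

Sodium contamination is the usual worry, but the sodium-free reagents deal with that.

I do pause at crediting an overall signal to one protein, since a second route could produce it too and blur the contrast with the control. In growth tests with this strain, added KCl lets the empty vector grow at pH 8.0, probably through remaining host transporters. There I would omit KCl, avoid pH 8.5, which can stop true positives, and read at 24 hours.

But that interference needs the host's machinery, and purification leaves it behind. My liposomes contain just one protein, and the blank covers passive leak. I'll use the single generous addition and compare the two traces.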